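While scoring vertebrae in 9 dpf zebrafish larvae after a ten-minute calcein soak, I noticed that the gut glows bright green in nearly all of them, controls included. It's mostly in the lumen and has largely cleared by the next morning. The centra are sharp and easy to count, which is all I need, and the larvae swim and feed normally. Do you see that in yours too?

That glow is a normal, familiar side effect of calcein immersion, and nothing you describe suggests a problem. By 9 dpf the larvae readily swallow the staining solution, and because calcein crosses cell membranes poorly, it sits in the gut lumen until they pass it. That fits with its appearing in controls and clearing overnight.

Since the centra are sharp and the larvae are behaving normally, keep your protocol and carry on scoring. The gut signal won't affect your counts as long as you can see the anterior centra above it.

If you ever want a cleaner picture for a figure, rinse the larvae a few times and leave them in fresh medium for a few hours or overnight, as the bone keeps its label while the gut empties. Set the exposure on the vertebrae, because auto exposure tends to follow the bright gut and leave the spine dim. Just keep the counts themselves at a consistent time after staining, since larvae this age are still mineralizing new centra, and anything formed after the soak may be poorly labeled.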